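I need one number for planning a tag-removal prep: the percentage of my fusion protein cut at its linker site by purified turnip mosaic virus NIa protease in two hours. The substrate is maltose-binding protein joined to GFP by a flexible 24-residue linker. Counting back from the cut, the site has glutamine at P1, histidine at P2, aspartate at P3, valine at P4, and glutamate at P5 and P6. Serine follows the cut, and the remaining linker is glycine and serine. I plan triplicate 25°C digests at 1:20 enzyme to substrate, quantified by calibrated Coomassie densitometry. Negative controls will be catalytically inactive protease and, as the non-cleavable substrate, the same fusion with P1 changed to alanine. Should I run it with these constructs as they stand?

Let's write the site out in the forward direction, which gives EEVDHQ followed by serine. Turnip mosaic NIa mainly wants valine at P4, histidine at P2, glutamine at P1 and a small residue after the cut, and you have all four. The acidic residues at P3, P5 and P6 might affect the rate, but that rate is what you're measuring, so even slow cutting would be a valid answer.

If it cuts there, the roughly 70 kDa fusion should give way to MBP at about 43 and GFP at about 27. What else would give those bands? A contaminating protease nicking the flexible linker could, but it should also show up with the inactive enzyme or the alanine substrate. NIa cutting at a second nearby site could too, so let's look for one. The rest of the linker is glycine and serine, and sliding the register onto either glutamate loses the valine and histidine positioning. There's no convincing spare site, and changing glutamine to alanine doesn't create one. A cut near the end of either folded domain would persist in the alanine control, so you'd see that as well.

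Could the alanine version still be cut a little at the intended position? Possibly, since it keeps the other contacts, though I'd expect losing the glutamine to slow it greatly. A trace of cutting wouldn't alter the percentage for your real substrate, and strong suppression would still locate the cut.

Then there's the gel. The protease domain is about 27 kDa, so depending on its tag it could run with GFP. But at 1:20 it's a small load, the inactive-enzyme lane shows where it falls, and you still have the fusion and MBP bands to quantify. Your calibration handles differences in staining. Loss of enzyme activity over the two hours is simply part of the yield you want to know, and with 24 flexible residues I'd expect the site to be accessible, with any hindrance again counted in that yield.

So a misleading cut would show in your controls, and the triplicates should give you the planning number for a prep under those same conditions. Yes, run it with the constructs as they stand.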